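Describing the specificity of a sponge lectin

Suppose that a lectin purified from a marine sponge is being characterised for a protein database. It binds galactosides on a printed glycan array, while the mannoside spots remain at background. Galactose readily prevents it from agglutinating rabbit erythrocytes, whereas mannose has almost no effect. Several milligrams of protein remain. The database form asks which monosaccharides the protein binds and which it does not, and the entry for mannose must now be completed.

An array reports on tethered sugars, and an inhibition assay reports only on sites that hold the reporter. Neither detects a separate pocket that buries the anomeric hydroxyl, where the tether is usually attached. Mannose could therefore fail both tests and still bind as tightly as galactose. How often this happens is unknown, so measure it in solution before completing the entry.

Use isothermal titration calorimetry, starting with about 50 µM lectin and twenty 2 µL injections of 20–50 mM mannose in matched buffer. Run galactose as the positive control and subtract sugar-into-buffer heats. Adjust concentrations to finish severalfold above the dissociation constant, Kd. Repeat any flat titration at another temperature, since binding may produce little heat.

Divide the Kd of mannose by that of galactose, and do likewise for their half-inhibitory concentrations. A far larger inhibition ratio suggests separate sites, in which case mannose binding should persist with saturating galactose in both cell and syringe.

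Until then, enter: "Immobilised mannoside was not bound, mannose competed poorly, and affinity for free mannose is undetermined."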